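Imaging platelets on coated glass is intended to reveal weakened contraction. However, mild myosin inhibition cuts their force sharply while barely altering their outline, probably because little activity suffices to build it. Finer measurements of molecular packing expose the change.

Stress granule assays ask what helps cells gather RNA and protein into clusters. In prostate cancer cells under androgen receptor blockade, receptor knockdown slows this, but strong stress probably overwhelms the difference. Both assays can miss a real defect by asking too little.

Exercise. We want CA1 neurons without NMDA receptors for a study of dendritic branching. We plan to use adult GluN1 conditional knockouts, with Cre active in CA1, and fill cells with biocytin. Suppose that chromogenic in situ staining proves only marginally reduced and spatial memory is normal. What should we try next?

Solution. These checks may also be satisfied by a fraction of normal function, which makes loss look negligible. The stained layer, like the platelet outline, probably looks complete with parts missing, and the memory task, like strong stress, may succeed regardless. We risk discarding a useful line.

Thin evidence suggests that as many as half the neurons could already lack NMDA currents. Look at single cells before changing drivers. While filling each neuron, record in magnesium-free solution with glycine and GABA blockers. Classify it as negative if 20 µM NBQX eliminates its clear fast events and leaves no slow ones. Floxed control cells should retain slow events that 50 µM D-AP5 abolishes.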